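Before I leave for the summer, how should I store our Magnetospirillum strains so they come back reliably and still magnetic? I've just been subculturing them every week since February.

Freeze them at −80 °C in DMSO, and test a vial before you go. First check that they are still magnetic, because repeated subculturing can select for mutants that have lost magnetosome genes.

1. Check each strain's response to a bar magnet under the microscope, or measure Cmag. If it is weak even after microaerobic growth with iron, return to an older stock, or enrich magnetically and pick a magnetic colony. Skip enrichment for mutants that should be weakly magnetic.
2. Grow fresh cultures microaerobically to mid or late exponential phase in your usual medium, with any required antibiotics. You want motile spirals, since old, rounded cells recover poorly.
3. Pellet gently and resuspend in about a tenth of the volume of fresh medium containing 5 to 10% sterile DMSO. Glycerol at 10 to 15% is an alternative if your lab already revives these strains well from it.
4. Fill at least six cryovials per strain and cool at about 1 °C per minute in a freezing container. Split them between two freezers, or put half in vapor phase liquid nitrogen, which is better for storage over many years.
5. After a few days, thaw one vial per strain quickly at 30 °C and dilute at least twentyfold into fresh medium with your usual iron source. Incubate microaerobically at 28 to 30 °C without vigorous shaking. Allow a week or so, and judge magnetism after one further passage.

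Start about three weeks before leaving if you can, and keep the live cultures going until the test succeeds. If time is too short, ask a colleague to finish the test and maintain a backup, as refrigerated cultures may not last the summer.

When you return, keep two vials as untouched masters and restart from frozen stock every month or so.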